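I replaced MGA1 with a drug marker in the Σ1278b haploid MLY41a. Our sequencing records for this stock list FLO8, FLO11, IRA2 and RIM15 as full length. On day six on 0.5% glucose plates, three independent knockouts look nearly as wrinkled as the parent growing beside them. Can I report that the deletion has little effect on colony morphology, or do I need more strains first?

**Best answer:** Go ahead and report the comparison with the parent, using the strains you have.

That comparison can mislead when the parent hides a mutation that interacts with the deletion. In this lineage, the concern is MLY40α, whose RIM15 nonsense allele has little visible effect alone but makes mga1Δ and tpk2Δ colonies lose much of their structure. You used MLY41a, and your own stock's sequence shows full-length RIM15. That cause is absent, so there is no allele to repair and no reason to dissect tetrads.

Finish the experiment in the ordinary way:

1. Confirm both cassette junctions and the absence of the MGA1 coding region in each transformant, if you have not done so already. A subtle phenotype is informative only when the gene is really gone.

2. Keep the untransformed MLY41a stock as your control. It already matches the knockouts in lineage, ploidy and mating type.

3. Grow replicate colonies of all four strains on one batch of yeast extract and peptone agar with 0.5% glucose, at similar spacing. Your existing plates count if they meet those conditions.

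4. Photograph them on day six, and have someone score coded images against a fixed scale.

5. Show the scores for each transformant with representative photographs, and state the parent, its genotype, the medium and the colony age.

If the scores agree with your impression, write that deleting MGA1 has little or no detectable effect on colony complexity in MLY41a under these conditions. That is the expected outcome in this background. It does not conflict with the gene's role in filamentous growth, which is an unreliable predictor of colony shape. Visual scoring can miss small changes, so avoid claiming that the effect is exactly zero.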